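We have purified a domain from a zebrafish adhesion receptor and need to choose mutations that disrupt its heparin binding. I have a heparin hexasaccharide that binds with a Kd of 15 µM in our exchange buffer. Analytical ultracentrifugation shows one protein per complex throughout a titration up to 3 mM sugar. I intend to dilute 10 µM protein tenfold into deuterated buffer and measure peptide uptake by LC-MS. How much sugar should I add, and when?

Aim for 300 µM sugar during exchange, which is a conventional saturating dose.

The question to settle first is whether one sugar chain can assemble several copies of your domain. Full-length heparin often can, and even a 1:1 mixture may then bury the footprint under general protection and lost peptides. A fivefold protein excess is the starting point in that case. Your short fragment gives complexes containing just one protein across the working range, so you can saturate it.

With sugar far above protein, the required concentration is approximately Kd × f / (1 − f), where f is the bound fraction. For 95% binding, that comes to 285 µM.

Preincubate the domain with 300 µM hexasaccharide, and put the same concentration in the deuterated buffer so that dilution does not release it. Collect replicate time courses with and without sugar. Then choose basic surface residues within reproducibly protected peptides for mutation.

No heparin dosing rule has worked for every group, so inspect your first labeled pair for comparable peptide recovery and spectral quality.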